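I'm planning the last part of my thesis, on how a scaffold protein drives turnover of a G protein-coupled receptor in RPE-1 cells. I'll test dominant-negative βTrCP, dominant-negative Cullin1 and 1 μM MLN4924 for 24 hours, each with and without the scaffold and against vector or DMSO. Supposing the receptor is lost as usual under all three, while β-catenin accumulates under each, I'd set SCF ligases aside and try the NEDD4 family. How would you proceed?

I would proceed as you suggest. The time to hesitate is when someone drops βTrCP solely because its dominant negative fails to rescue. That reagent misses real requirements with Vpu, even when a control substrate responds. If either of your other treatments restored the receptor, I would ask you to knock out both paralogs and return them one by one.

Your scenario has two further negatives that don't depend on which F-box protein is involved. The Cullin1 construct interferes with SCF complexes generally, and MLN4924 blocks the neddylation that activates cullin ligases. Both reveal the dependence that the βTrCP construct misses with Vpu, and β-catenin accumulation would show that both are active in your cells. A double knockout would be a poor use of your remaining months.

Present the three treatments together with their β-catenin controls, and write that they give no support for an SCF requirement. Then list the NEDD4-family members expressed in your cells and begin depleting them, measuring the receptor with and without the scaffold.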